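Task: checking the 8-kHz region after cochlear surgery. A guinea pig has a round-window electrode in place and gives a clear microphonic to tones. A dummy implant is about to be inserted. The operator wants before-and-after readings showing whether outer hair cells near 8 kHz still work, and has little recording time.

Present a 3.8-kHz probe with and without an 8-kHz suppressor, and subtract the suppressed complex amplitude at 3.8 kHz from the unsuppressed one. Assign this residual to the suppressor's place. If it disappears into noise, check the tone spacing first. Nearly equal frequencies select cells whose currents mostly cancel, even when the microphonic spectrum ripples. In chinchillas, expect a residual roughly 18 dB below the response to a 4-kHz probe with close spacing, versus 8 dB with octave spacing, where currents add. These estimates are unverified in guinea pigs, so compare both spacings before insertion.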